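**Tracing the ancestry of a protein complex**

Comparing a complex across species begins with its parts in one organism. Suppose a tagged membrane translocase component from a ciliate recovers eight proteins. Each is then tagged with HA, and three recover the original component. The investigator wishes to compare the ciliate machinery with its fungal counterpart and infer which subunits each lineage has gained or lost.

Most investigators would begin with the three reciprocally confirmed partners. That risks inventing evolutionary losses, since authentic subunits can fail reverse precipitation. Build the inventory from reproducible co-migration with the bait on native gels, supported by specific precipitation in either direction. Read the blots against untagged cells to expose complex-sized anti-HA background. Because detergent can remove individual subunits from a surviving core, titrate it downward before a bandless candidate is retagged, omitted or classed as an associate. Reports on this approach disagree, so test doubtful members for dependence on a known subunit.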